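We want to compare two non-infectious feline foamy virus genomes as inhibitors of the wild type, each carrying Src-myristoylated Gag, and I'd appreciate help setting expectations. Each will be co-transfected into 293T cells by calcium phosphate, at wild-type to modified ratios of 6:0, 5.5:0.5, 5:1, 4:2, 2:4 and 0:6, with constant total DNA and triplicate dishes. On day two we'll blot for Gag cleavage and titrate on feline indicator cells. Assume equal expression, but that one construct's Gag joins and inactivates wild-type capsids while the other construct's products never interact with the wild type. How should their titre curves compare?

A plasmid-ratio assay relies on titre tracking the amount of wild-type genome, and on both plasmids entering the same cells. Calcium phosphate delivers many copies together, so the second condition should hold. The first means that even an inert construct lowers titre, because it replaces wild-type DNA. Across the six ratios, the wild-type share is 100, 92, 83, 67, 33 and 0%.

Foamy viruses also differ from the retroviruses on which such assays are usually modelled. Their capsids assemble in the cytoplasm and need Env to bud, whereas a Src signal redirects Gag to membranes. This could keep modified and wild-type Gag apart, but co-assembly is stipulated for the active construct. A defective genome could also supply Tas, Env or Pol and prop up the titre, but that is excluded for the non-interacting one. In real data, such help or saturation of virus production could flatten its curve, probably by too little to obscure strong inhibition.

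Indicator cells typically report Tas, so carried-over plasmid or Tas-transducing particles could score without wild-type virus. This should matter only near the detection limit, and the 0:6 dishes will reveal most such background.

The non-interacting construct should therefore give roughly 100, 92, 83, 67 and 33% of the starting titre, then nothing at 0:6. That is only about half a log lost at 2:4, with the early steps probably within titration noise. The co-assembling construct should fall well below that line. Since each capsid contains hundreds of Gag molecules, nearly all will incorporate modified Gag even at 5.5:0.5. If a few copies inactivate a capsid, titre will collapse there; if a substantial fraction is needed, the drop will come nearer 5:1 or 4:2, plausibly reaching orders of magnitude by 2:4. Inhibition should be read as the gap between the curves at each ratio, since both decline and meet at 0:6. Gag cleavage may fall too, but inactivation does not require it.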